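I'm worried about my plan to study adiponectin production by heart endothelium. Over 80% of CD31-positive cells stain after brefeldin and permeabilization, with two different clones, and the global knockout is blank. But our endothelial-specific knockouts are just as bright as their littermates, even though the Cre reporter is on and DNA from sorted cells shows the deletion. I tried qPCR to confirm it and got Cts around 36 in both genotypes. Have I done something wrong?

I doubt you've done anything wrong. The likeliest explanation is that your endothelial cells contain adiponectin made by fat. It is abundant in plasma, and heart endothelium binds it through T-cadherin and can internalize it.

Your controls fit that well. The blank global knockout shows the staining is specific, while the unchanged conditional knockout points to another source. Cts around 36 in both genotypes mean essentially no transcript, provided your housekeeping genes and an adipose positive control amplify well. Brefeldin doesn't restrict staining to newly made protein.

Next, compare cells with and without brefeldin, and surface staining with permeabilized staining. I'd expect no brefeldin effect and a substantial surface signal. The decisive test is to give global knockouts wild-type plasma, or incubate their heart cells in 10% wild-type mouse serum for an hour or two, with knockout serum as the control. Any signal gained must be acquired. Keep calcium present and avoid EDTA and trypsin, since binding needs calcium and intact T-cadherin. Leave out FBS too, as it contains bovine adiponectin.

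I wouldn't build the project on endothelial production, unless RNAscope or qPCR shows induction in your disease model. How heart endothelium captures adiponectin and what that does are still good questions, and your conditional knockout is already a key control.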